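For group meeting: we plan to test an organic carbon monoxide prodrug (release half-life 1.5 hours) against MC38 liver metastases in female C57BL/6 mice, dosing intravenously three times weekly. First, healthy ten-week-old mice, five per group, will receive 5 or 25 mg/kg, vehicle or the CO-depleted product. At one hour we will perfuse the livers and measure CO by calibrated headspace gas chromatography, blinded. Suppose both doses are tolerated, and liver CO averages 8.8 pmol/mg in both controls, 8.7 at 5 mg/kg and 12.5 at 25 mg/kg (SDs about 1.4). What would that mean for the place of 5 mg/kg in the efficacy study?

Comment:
We would be tempted to call 5 mg/kg inactive, so let's work out what it should have looked like. The high dose adds 3.7 pmol/mg over background. If the increment scales with dose, a fifth as much prodrug adds about 0.7. With five mice per group and SDs of 1.4, the standard error of a difference is about 0.9, giving a 95% interval of roughly two units either way. Our 8.7 would fit both no delivery and perfectly proportional delivery.

Could the timing be responsible? At one hour only about 37% of the prodrug has released its CO, and earlier release is already being exhaled, so we may miss the peak. Still, the high dose is visible then, and both doses should share similar kinetics. The matching controls also argue against the spent scaffold raising endogenous CO. Neither point justifies another pilot.

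What matters more is where the gas ends up. After intravenous dosing, much of it will be released in blood or diffuse there, bind haemoglobin and eventually leave through the lungs. We then flush that blood out and measure what remains bound in liver, on top of a substantial endogenous pool. That is a sensible measure of retention, but it misses transient exposure of circulating leukocytes, sinusoidal endothelium and arriving tumour cells, any of which could affect metastasis. These healthy livers also contain no MC38 deposits, whose blood supply differs from that of the parenchyma. We have no established level of bulk liver CO below which an antitumour effect is impossible.

So we would keep 5 mg/kg as the low-dose arm, alongside 25 mg/kg and both controls, and describe it as tolerated with no detectable liver increment at one hour. The high dose is the one with demonstrated delivery and remains our better bet. We are quite sure this pilot could not rule out the lower dose, though whether it works is an open question that tumour burden will answer.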